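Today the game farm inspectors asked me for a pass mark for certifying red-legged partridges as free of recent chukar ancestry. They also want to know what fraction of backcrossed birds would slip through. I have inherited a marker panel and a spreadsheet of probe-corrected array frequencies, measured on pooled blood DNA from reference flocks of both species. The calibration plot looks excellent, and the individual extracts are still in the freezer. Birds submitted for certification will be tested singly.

The pass mark depends on where the scores of pure and backcrossed birds overlap, and my simulated scores will depend on that spreadsheet. Pools can make the parents look too different. If an allele typical of chukars is rare in pure red-legged birds but reads as absent, my simulated pure birds will never carry it, although real ones will. I could end up failing good birds while promising too low an error rate.

The calibration plot can't settle this, because strong correlation leaves room for errors that matter near zero. Setting pools aside won't help either, as they would miss rare alleles too.

First, I'll use the freezer extracts to get individual and pooled results for the same birds, avoiding the calibration birds if possible. Holding the comparison flock constant, I'll work out Fst from both, for the whole array and for the panel. Little is known about how the inflation varies among species and arrays, so I need my own figure.

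Second, I'll look up how common the missed alleles really are and use that as ε, with 0.025 as my opening guess. Zeros become ε and ones become 1 − ε.

Third, both species were pooled, so both get shifted. At each frequency f, I'll sample from Beta(kf, k(1 − f)), with k = 200, and stop at the first value that narrows the gap to the other species.

Fourth, I'll check that panel Fst between my simulated parents has come down by at least the inflation. If it hasn't, I'll try a smaller k.

Fifth, I'll simulate pure and backcrossed birds, choose the pass mark, and repeat with populations that had no part in designing the panel.

The inspectors will get both error rates, labeled as deliberately cautious simulations that still need checking against birds of known pedigree. The shifted frequencies will stay out of our reference database.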